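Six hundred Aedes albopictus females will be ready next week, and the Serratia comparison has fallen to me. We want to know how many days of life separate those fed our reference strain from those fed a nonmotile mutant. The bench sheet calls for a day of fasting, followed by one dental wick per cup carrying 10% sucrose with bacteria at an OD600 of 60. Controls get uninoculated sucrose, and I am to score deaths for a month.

As written, this leaves the infected females with nothing clean to drink, so I would be measuring water restriction along with the bacteria. Control sucrose supplies clean water and cannot account for that. If the mutant is attenuated, its hosts may lose far more days than the reference group, shrinking the gap by perhaps a week. Support for that figure is slim and comes from another species, so I need to check it here.

I will make six groups, with each strain and the control kept both with and without sterile water. The water gets its own wick, well away from the sugar, and I will change it every day. Sugar renewal will be identical across groups, with no clean sugar beside the bacteria. Should numbers run short, the watered cups take priority.

To confirm that females still swallow bacteria, I will reserve cups for plating roughly six guts per group after one to two days, then count again later for clearance. My report will show each condition separately, the days of median survival gained with water for each treatment, and the strain-by-water interaction from a model allowing for cup and cohort.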